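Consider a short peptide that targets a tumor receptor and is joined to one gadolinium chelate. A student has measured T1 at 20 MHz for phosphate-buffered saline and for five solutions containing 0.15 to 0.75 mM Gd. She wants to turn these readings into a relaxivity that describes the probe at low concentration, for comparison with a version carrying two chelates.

Calculate relaxivity sample by sample, after widening the series to about 0.02–2 mM. The reason follows from how relaxation rates add.

Suppose a fraction f of the probe forms slowly tumbling assemblies with relaxivity ra per Gd, while the rest stays free with a lower relaxivity rf. With T1 in seconds and c in mM Gd, the observed rate is

1/T1(c) = 1/T1(buffer) + c[(1 − f)rf + f·ra].

Subtracting the background and dividing by c gives

r1(c) = [1/T1(c) − 1/T1(buffer)]/c = rf + f(ra − rf).

Mass action makes f grow with c. The rate plot therefore bends upward, though a short stretch looks straight, and its fitted slope exceeds rf. Across two decades, r1 may roughly double.

Plot r1(c) against log c for each probe. Constant values justify one slope. Otherwise, report the curve and take rf from the dilute plateau, where f approaches zero. A blank error δ shifts r1 by −δ/c, so replicate the blank and dilute samples.

Association has been inferred for only a few peptides, so let each compound's plot decide.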